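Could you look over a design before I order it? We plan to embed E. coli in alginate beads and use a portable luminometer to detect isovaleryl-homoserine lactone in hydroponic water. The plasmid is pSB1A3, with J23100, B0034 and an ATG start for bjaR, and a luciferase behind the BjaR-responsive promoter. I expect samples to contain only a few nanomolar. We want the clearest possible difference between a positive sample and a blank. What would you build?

I would change two things in the bjaR cassette before ordering. As drawn, it makes so much BjaR that the target promoter fires without inducer. Your blanks would give off light, and a more sensitive luminometer would not remove it.

1. Put B0033 in place of the activator's B0034, retaining the ATG. This is the change that matters most. With a GFP readout in liquid XL10-Gold cultures, it gives about a tenth of the leak and four times the induced signal, taking induction from three- or fourfold to around a hundredfold. Both gains come from making less BjaR, although the route to the extra signal is unproven.

2. Leave the luciferase's ribosome-binding site as it is. You still want the reporter translated well.

3. Include the S107R substitution in BjaR. B0033 alone raises the half-maximal inducer concentration, or EC50, about fourfold, which matters for samples as dilute as yours. In the GFP system, S107R brings it down about sixfold, to below 1 nM, without altering the rest of the response.

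4. Order your original design too, plus a version with bjaR knocked out, and prepare cells with no reporter. These show how much you have gained and where any remaining light comes from.

5. Test all four at zero inducer, a few nanomolar and a saturating dose. Begin in liquid, dividing light by optical density, then repeat in beads loaded with equal numbers of cells. The figures above aren't established for luciferase or beads, so take your calibration from this run.

6. If the knockout still gives more light than the reporter-free cells, deal with that portion elsewhere, starting at the reporter promoter. Further cuts to BjaR cannot remove it.

Order B0033 with S107R as your main design, and take it to the greenhouse once the low-nanomolar standard reads clearly above the blank.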